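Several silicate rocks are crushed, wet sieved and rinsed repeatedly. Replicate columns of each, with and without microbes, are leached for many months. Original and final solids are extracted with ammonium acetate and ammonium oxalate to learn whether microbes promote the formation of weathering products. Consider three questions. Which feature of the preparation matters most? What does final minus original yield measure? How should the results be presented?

1. The rock was freshly crushed. Despite cleaning, it probably retains reactive faces and fines that prolonged leaching removes, so original solids can out-yield weathered ones, especially with basalt.

2. It measures new products minus the initial extractability that was lost. The result can be negative without showing that nothing precipitated.

3. Give original and final amounts side by side, named for their extractant. For each rock, subtract the mean of the equally leached uninoculated columns from the inoculated mean. This estimates a relative microbial effect and leaves absolute secondary formation undetermined.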